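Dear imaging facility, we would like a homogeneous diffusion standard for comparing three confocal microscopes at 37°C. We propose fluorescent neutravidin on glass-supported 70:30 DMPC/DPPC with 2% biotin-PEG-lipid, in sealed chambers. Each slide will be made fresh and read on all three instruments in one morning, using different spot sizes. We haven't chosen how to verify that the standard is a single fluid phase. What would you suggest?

Ageing is the common complaint about bilayer standards, but same-morning use deals with that. Our concern is that yours combines a narrow thermal margin with a bound layer that reference data don't include. Close to melting, ordered and disordered states differ little in stability, so even a minor component can change which you get.

Your lipids should finish melting near 31°C, and the extra component is the very protein you will track. A phase diagram or protein-free image would overstate the slide's uniformity. Since diffusion among obstacles can depend on the scale observed, you might then blame a microscope for a difference arising in the sample.

On this mixture at 37°C, neutravidin binding generates domains less than 300 nm wide. They are probably gel, although how they arise is unknown. The slide will still glow evenly and recover completely after bleaching, so neither observation can certify it.

Please bring unsealed, uncoated bilayers, with the protein in a separate tube. We will record 3 µm AFM fields at 37°C, inject neutravidin at your intended loading, and record again an hour later. Bring 80, 90 and 100% DMPC as well, on the same glass with the same anchor content. After confirming similar loading by fluorescence, we will bleach all four on one microscope and plot diffusion and mobile fraction against composition, with pure DMPC as the fully fluid reference. Build your standard from a composition well inside the flat part of that plot which also stays free of domains after coupling.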